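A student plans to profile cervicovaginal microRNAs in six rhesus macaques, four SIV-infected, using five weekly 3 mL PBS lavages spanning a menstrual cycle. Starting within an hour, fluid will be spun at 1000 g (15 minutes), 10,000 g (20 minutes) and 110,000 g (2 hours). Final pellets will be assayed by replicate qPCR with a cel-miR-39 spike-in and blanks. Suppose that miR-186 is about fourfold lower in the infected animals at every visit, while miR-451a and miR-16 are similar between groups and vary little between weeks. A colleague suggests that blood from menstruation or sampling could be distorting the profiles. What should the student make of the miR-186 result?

If the fourfold difference proved misleading, the cause would have to track infection status at all five visits while sparing miR-451a and miR-16.

Blood is a reasonable first candidate, because the early spins remove intact red cells but leave some of the vesicles and microRNA complexes that they release. However, miR-451a and miR-16 are both very abundant in red cells, far more so than miR-186. Enough extra blood to raise miR-186 fourfold in the uninfected animals would raise these markers conspicuously, and menstrual blood would also make them swing between weeks. Neither happens, so blood does not explain the result.

Working further back leads to the steps that the spike-in cannot see. Added at extraction, cel-miR-39 says nothing about lavage yield or pellet recovery. Consistently poorer recovery from infected animals could lower miR-186, but a fourfold loss should lower the other two endogenous microRNAs as well. Their similarity makes this unlikely too.

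The remaining blind spot is the choice of animals. Five visits show that the difference is stable, but the comparison still rests on two uninfected macaques, which could have high miR-186 for reasons unrelated to SIV. This limits how far the finding can be generalised or attributed to infection, without casting doubt on the measurement.

The student should therefore treat the result as a real, persistent and selective reduction of miR-186 in the pelleted lavage fraction of these infected animals. The steady miR-451a and miR-16 values should be shown alongside it as the answer to the colleague's concern. It is best reported animal by animal, as an association with SIV infection that merits confirmation in more macaques or in samples taken before and after infection.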